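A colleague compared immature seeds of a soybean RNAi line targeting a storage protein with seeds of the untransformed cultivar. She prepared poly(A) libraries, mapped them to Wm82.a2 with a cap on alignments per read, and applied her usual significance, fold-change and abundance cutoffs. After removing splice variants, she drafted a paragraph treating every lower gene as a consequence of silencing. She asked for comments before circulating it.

Counts like these come from a mixture of mRNA and whatever rRNA escaped selection, an amount that varies among preparations. In Wm82.a2, the rRNA reads land on dozens of ribosomal DNA segments bearing ordinary gene identifiers. If the RNAi samples retained less rRNA, those entries would fall together, and none of her filters would reliably catch them.

The paragraph should wait until she has counted them. She can intersect gene coordinates with barrnap predictions, or look for transcripts about 90% identical to nuclear or organellar rRNA over 100 bases. She should then repeat normalization and testing with those entries removed and present both versions of her higher and lower totals. Genes encoding ribosomal proteins stay in.

Losing a quarter or even a third of one list is plausible, but the effect is not well documented and could fall on either side. Comparing the share of rRNA reads across genotypes and extraction batches will tell her which way to expect it. That comparison alone cannot establish whether handling or biology caused the difference.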